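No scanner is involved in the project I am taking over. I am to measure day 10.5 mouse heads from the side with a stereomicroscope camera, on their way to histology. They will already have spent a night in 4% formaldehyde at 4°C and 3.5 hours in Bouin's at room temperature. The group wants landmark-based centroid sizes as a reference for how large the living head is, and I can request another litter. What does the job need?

The natural first move is to calibrate the camera with a stage micrometer and average plenty of heads. That would give me an excellent fixed size. However, this fixation sequence can shrink unossified mouse heads by around a quarter in linear terms, whichever instrument then measures them, and averaging leaves a shared bias untouched.

The loss is not the same in every lab, so I need our own figure. I will photograph six to ten embryos under liquid beside a scale, first fresh, then after formaldehyde, then after Bouin's. Resetting a few and photographing them again will show my error. For each head, final centroid size divided by fresh centroid size gives the fraction retained.

If those fractions agree, I will start by dividing the reference measurements by their mean, with no cube root because centroid size is linear. I will compare shapes separately, since division cannot repair an altered outline.

I will request the extra litter now and label everything as fixed size until it has been measured.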